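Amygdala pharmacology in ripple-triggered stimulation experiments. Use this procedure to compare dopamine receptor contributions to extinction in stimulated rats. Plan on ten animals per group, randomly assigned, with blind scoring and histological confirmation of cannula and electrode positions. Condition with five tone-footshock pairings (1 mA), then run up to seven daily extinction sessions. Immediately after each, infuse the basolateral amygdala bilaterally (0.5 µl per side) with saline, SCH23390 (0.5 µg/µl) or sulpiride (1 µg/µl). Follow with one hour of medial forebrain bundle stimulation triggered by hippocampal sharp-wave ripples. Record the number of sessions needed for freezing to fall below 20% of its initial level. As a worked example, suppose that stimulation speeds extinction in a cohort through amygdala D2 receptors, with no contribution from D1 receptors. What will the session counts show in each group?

Saline and SCH23390 rats will reach criterion in similarly few sessions, while sulpiride rats will need more. Record any that have not reached it by session seven as censored.

Sulpiride blocks the D2 receptors carrying the benefit of stimulation, whereas SCH23390 blocks D1 receptors, which contribute nothing in this example. Could the drugs slow extinction by themselves? Infusion follows each session, leaving about a day for acute effects on movement and freezing to fade. Any direct effect of sulpiride on consolidation would widen the predicted gap, leaving the ordering intact. In a cohort of unknown mechanism, this pattern would show a D2 contribution to extinction in stimulated rats, and assigning it specifically to stimulation would take unstimulated drug groups.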